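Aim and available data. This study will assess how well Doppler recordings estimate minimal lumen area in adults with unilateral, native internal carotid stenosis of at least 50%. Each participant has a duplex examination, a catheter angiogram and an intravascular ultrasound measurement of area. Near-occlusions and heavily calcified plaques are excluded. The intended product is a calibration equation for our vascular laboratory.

Planned analysis. We will measure each lesion's entire length angiographically, in diastole, using the projection where it appears longest. Peak-systolic velocity will be regressed on length divided by area, giving estimated area = slope × length/(velocity − intercept). A velocity-only calibration would tend to exaggerate the tightness of long lesions, which produce faster jets at equal area from around 7 mm onward. Shorter lesions will be flagged. Because evidence across centres is inconsistent, the analyst must confirm in held-out participants that this model outperforms velocity alone and leaves no error trend with length.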